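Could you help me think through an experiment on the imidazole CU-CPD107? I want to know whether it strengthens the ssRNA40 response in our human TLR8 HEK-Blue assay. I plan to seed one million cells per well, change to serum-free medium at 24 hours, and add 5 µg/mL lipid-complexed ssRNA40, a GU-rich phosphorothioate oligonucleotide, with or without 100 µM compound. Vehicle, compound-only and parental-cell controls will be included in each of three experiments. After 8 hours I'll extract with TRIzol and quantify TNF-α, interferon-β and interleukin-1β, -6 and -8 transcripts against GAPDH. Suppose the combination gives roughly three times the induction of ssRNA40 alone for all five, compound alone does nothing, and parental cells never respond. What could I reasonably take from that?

The controls settle much of the interpretation. The silent parental cells argue that the RNA, lipid and serum withdrawal do not induce these genes independently of TLR8. The inactive compound-only condition argues against agonist contamination or a general stress response. A uniform threefold rise might suggest falling GAPDH, but that would require a shift of about 1.6 cycles specifically in the combination. This is unlikely in eight hours without evident toxicity, and raw Ct values at equal RNA input would reveal it. TRIzol extraction should treat all conditions alike.

The compound could also act on delivery. An imidazole at 100 µM, without serum to bind it, might associate with lipid complexes or accumulate in endosomes, changing how much RNA reaches TLR8. Strong endosomal neutralisation would tend to suppress signalling, so it is a poor explanation for enhancement. Increased uptake or retention remains possible, although nothing here points to it. It would change the mechanism while leaving the observed potentiation intact.

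The phosphorothioate backbone increases nuclease resistance and protein binding, and could influence the size of the effect. It is present in both arms, however, and the question concerns this particular oligonucleotide. It therefore limits extrapolation to natural RNA without undermining the comparison.

The reasonable conclusion is that 100 µM CU-CPD107 potentiates the TLR8-dependent transcript response to lipid-complexed ssRNA40 about threefold at eight hours, with no detectable agonist activity alone. Because the compound is inactive by itself, the effect is more than additive. The five transcripts share upstream signalling, so they provide consistent readouts of one enhanced response. Direct action on the receptor, increased cytokine secretion and activity with unmodified RNA would each need separate evidence, with a compound dose series and a labelled-RNA uptake comparison being useful next steps.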